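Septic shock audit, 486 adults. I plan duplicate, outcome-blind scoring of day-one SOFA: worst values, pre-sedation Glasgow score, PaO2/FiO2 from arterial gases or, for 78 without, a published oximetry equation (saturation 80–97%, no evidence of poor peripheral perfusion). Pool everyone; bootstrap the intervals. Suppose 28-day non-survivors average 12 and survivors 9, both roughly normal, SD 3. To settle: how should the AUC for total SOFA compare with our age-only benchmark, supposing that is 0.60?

SOFA responds to organ dysfunction, but also to how that dysfunction is measured. Sedation could imitate neurological failure, although using the pre-sedation Glasgow score largely removes this concern. Oximetry could misrepresent arterial oxygenation through poor perfusion, skin pigmentation or the flat top of the dissociation curve. The saturation and perfusion restrictions limit this, and residual errors would usually shift the respiratory component by about one point in some of the 78 patients.

Even a one-point random error in all 78 would add only about 0.16 to a variance of 9. A one-point bias concentrated entirely in one outcome group would shift its mean by roughly half a point at most, assuming typical mortality. If SOFA carried no prognostic information, the distributions would nearly coincide and the AUC would be near 0.50, so neither error could manufacture the three-point gap. Pooling is reasonable.

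For two roughly normal distributions, the AUC is Φ[(12 − 9)/√(3² + 3²)] = Φ(0.71), or about 0.76. Total SOFA should therefore exceed the age-only benchmark of 0.60 by about 0.16. With mortality of roughly 30–40%, its 95% interval would be approximately 0.72–0.80, and a paired bootstrap interval for the difference should comfortably exclude zero.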